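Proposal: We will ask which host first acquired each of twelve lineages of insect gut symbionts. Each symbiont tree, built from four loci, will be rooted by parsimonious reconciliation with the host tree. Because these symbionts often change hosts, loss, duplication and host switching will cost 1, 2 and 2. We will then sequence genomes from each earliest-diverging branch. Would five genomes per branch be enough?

Review: The sampling rests on roots chosen by a score in which sideways jumps are both common and inexpensive. Discounting a common event sounds sensible, but it may let almost any starting point explain the data.

A host switch is scored like a horizontal gene transfer. For prokaryotic gene trees, cheap transfers worsen rooting, and abundant ones displace roots toward the tips. I suspect that your "earliest" branches could likewise be recent twigs, in which case no number of genomes would help.

Before allocating sequencing, root all twelve trees by minimal ancestor deviation (MAD), a branch-length method, and count switches per leaf. Use reconciliation roots only up to about 0.05, and raise the costs to 1/2/5, which beats 1/2/3 for genes even when transfer is frequent. With more switching, or poorly resolved trees, favour MAD. Symbionts can evolve at very unequal rates, which harms MAD, so compare both methods on simulated histories with known roots and your rates of switching and substitution. Choose the branches to sequence from whichever recovers those roots better.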